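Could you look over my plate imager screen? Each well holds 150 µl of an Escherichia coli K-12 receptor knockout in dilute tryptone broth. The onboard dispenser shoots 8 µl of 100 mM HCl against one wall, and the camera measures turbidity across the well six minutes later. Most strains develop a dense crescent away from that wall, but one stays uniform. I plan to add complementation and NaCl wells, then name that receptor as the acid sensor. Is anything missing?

Your dispenser delivers about 5 mM acid once mixed, which could acidify the entire well. The uniform strain might flee a gradient perfectly well yet fail to accumulate in acidified broth. Neither complementation nor NaCl distinguishes those possibilities.

Measure a mixed well's pH, then move to a microscope. Feed 25–100 mM HCl from a microinjection needle at about 0.4 picoliters per minute into 270 µl, leaving bulk pH unchanged. Film from five seconds before insertion to 30 seconds after, and compare clearing with wild type. Include combined knockouts, since receptors can cover for each other.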